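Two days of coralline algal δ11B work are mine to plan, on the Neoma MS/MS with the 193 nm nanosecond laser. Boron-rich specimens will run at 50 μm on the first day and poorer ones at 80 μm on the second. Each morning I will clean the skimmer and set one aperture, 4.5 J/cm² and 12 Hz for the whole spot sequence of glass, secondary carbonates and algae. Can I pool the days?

Cone deposits carrying over would be the familiar concern, but the morning cleaning covers that.

I am enlarging the beam for weak samples, and a change in sampling can leave an offset if the calibration doesn't follow it. On this spectrometer, carbonate spots wider than the glass spots come out heavy, rather than light as on its predecessors. That would put a false step between my days.

It takes a mismatch within a bracket to do that, however, and I have none. One aperture serves each sequence, so the glass goes to 80 μm when the algae do. Both sizes are in the range known to be accurate, and unequal ablated masses need no compensation. I will reduce each day against its own glass, look over the secondary carbonates as always, and pool the results without a spot-size correction.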